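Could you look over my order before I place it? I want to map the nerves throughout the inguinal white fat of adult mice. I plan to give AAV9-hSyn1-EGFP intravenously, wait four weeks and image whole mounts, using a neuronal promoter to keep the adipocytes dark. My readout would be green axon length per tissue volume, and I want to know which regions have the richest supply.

An axon appears in your images only if its neuron makes enough reporter to fill it. In this depot, systemic AAV9-hSyn1 can miss sympathetic axons containing tyrosine hydroxylase (TH) and sensory axons containing CGRP, both of which EF1α labels. Well-supplied regions could therefore look bare. Results differ between labs, so inject a few pilot mice with your vector and co-stain their fat for EGFP, TH and CGRP. If the reporter covers both classes, keep hSyn1. Otherwise, test EF1α with everything else unchanged, and switch if it labels the missing axons.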